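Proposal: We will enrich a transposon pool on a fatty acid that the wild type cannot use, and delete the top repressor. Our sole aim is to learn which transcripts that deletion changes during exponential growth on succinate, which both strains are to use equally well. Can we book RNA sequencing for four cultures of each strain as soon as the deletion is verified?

Review: A hit picked from a largely nongrowing population may have a huge score and very little ability to grow. Anyone wanting a strain that lives on the fatty acid might also need to remove a weaker repressor, which probably governs other steps.

That may well be true of this mutant, but it cannot change your answer. The cells will be growing on succinate, and you are asking what the loss of one regulator does there. Transcripts that stay off because of another repressor are correctly reported as unchanged.

Book the run. Harvest four cultures each of the wild type and single deletion at matched density, and analyse them as usual.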